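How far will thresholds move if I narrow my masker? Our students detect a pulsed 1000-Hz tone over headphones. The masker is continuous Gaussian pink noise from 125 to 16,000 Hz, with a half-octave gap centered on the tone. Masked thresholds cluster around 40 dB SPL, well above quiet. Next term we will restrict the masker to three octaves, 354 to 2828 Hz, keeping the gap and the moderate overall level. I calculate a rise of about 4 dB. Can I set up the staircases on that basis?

Best answer: Thresholds like yours arise because some noise passes through the auditory filter centered on the tone, and the tone must be strong enough to be detected against it. Noise far outside that filter contributes little, so you mainly need to know how the level near the gap changes.

That reasoning can fail badly when the masker is a handful of tones redrawn at random on every burst. Listeners then have to work out which tone is the signal. Confining those tones to about three octaves around it can make this much harder, costing roughly 20 dB even with the same gap. Your masker, however, is continuous Gaussian noise. It offers no separate tones to mistake for the signal, which will sound like a beep in a steady rush at either bandwidth. Go ahead with the usual calculation.

1. Find the occupied widths. Pink noise has equal power per octave, so work in octaves and subtract the gap. The old width is 7 − 0.5 = 6.5, and the new width is 3 − 0.5 = 2.5.
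2. Calculate the change in density. At fixed overall level, it is 10 log10(6.5/2.5), or 4.1 dB.
3. Add that to the present threshold. You should expect about 44 dB SPL.
4. Start each staircase at your usual margin above the expected threshold. With a 15-dB margin, that is about 59 dB SPL. Keep your step sizes and stopping rule.
5. Check the headphone output. Confirm that the gap is intact and that your software restores the overall level after filtering. If it merely removes the outer frequencies, the density near the tone stays the same and thresholds should barely move.

Run one track at each bandwidth as an ordinary check of the setup before class.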